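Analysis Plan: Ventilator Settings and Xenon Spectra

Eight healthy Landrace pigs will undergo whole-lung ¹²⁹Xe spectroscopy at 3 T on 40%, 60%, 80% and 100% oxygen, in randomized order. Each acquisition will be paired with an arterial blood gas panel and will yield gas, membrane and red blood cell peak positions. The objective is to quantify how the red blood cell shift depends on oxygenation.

A quick regression on saturation could wrongly report no dependence, because saturation will be near 100% throughout. Unlike the human shift, the porcine shift declines with oxygenation and apparently continues declining past saturation. We will therefore regress it on measured arterial oxygen pressure, allowing each pig its own intercept. We anticipate about −0.01 ppm per mmHg, or roughly 2 ppm overall. As prior support is weak, we will estimate the slope afresh and test curvature. Attribution to oxygen will require a narrowing red cell-to-membrane separation with an essentially stationary membrane peak.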